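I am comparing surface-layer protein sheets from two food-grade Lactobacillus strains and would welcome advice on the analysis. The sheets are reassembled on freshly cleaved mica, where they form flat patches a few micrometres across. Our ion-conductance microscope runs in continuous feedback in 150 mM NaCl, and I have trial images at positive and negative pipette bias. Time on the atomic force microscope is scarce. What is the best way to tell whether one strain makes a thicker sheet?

These images arise as the pipette holds its current constant, tracing the surface from a distance d that depends on bias V and local charge density σ. What you record is h(V) = t + d(σ_sheet, V) − d(σ_mica, V). Since d crests near neutrality and falls off in both directions, averaging polarities does not isolate the thickness t. Two equally thick proteins with different charges could appear nanometres apart.

Look first for sheets lying on other sheets. If such an edge is invisible after subtracting opposite-bias images, the charges match and its step is the layer thickness. For patches directly on mica, do the following for each strain.

1. Set the feedback to 99% and scan a field at +100 mV. Change to −100 mV, wait 2–5 minutes and rescan.
2. After levelling and registration, subtract the positive image from the negative one. The sheet's histogram peak minus the mica's is Δh.
3. Multiply Δh in nm by 5.8 to get σ_sheet − σ_mica in mC/m², a factor valid for this salt and these settings.
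4. Build a table of d(σ, V) over ±50 mC/m² from axisymmetric Poisson–Nernst–Planck approach curves, with the near-surface mesh smaller than the Debye length. Typical inputs are radii of 15 nm inside and 30 nm outside, a 3° half-angle and a wall charge of −25 mC/m². Substitute your own dimensions, as standoff grows with radius.
5. Alternate biases rapidly during repeated approaches to empty mica. Match the standoff difference to your table to find σ_mica, and hence σ_sheet.
6. Solve the height equation for t, keeping both uncorrected heights in your report.

This approach is unproven for proteins, and matching corrected polarities is little evidence of accuracy. Spend your atomic force microscope time checking one sample per strain at about 100 pN, and be wary of differences under about a nanometre.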